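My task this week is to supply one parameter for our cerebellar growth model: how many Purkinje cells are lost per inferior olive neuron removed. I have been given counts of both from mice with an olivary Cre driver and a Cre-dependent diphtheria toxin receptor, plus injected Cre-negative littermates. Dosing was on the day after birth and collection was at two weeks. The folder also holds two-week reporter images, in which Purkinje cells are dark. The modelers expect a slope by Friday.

That slope measures dependence on the olive only if the toxin left Purkinje cells alone. Any direct killing would inflate it, and every simulation would inherit the error. Dark cells at two weeks do not settle this. A recombined cell can lose its visible label, and a small amount of receptor on injection day could have been fatal.

I therefore need reporter sections of cerebellum and brainstem from one-day-old pups, and I will take even marginal label seriously. I also want death and microglial stains for every day up to collection, since a short burst almost a week after dosing could leave nothing to see by the end. I have no reliable timing for this line.

For now I can tabulate 100 × ablated / control counts for each layer in strips of fixed width, choosing specificity controls once I know what is unlabeled at dosing.

If Purkinje cells are labeled early, I will fit the slope from an olivary lesion made without this driver. Any other labeled population needs ablating alone, to check that it does not reproduce the loss. Friday's value will be marked provisional.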